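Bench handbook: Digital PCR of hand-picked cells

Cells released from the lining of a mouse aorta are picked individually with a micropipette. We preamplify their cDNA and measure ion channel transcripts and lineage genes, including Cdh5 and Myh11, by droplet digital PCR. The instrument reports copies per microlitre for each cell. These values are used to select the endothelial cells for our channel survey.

Fresh aortic endothelial cells can all carry traces of Myh11, so demanding zero copies may reject every one.

1. Process aortic smooth muscle cells identically, to establish full expression.
2. Plot both groups. Evidence for these traces is limited, so check that yours show them.
3. Keep Cdh5-positive cells below a clear gap in Myh11 copies, because muscle-level signal suggests contamination.
4. Confirm Gpr116 and Eltd1 expression with little or no Lgr6 and Mrgprf. These pairs independently mark endothelium and muscle, respectively, and strong expression of both suggests two cells were picked.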